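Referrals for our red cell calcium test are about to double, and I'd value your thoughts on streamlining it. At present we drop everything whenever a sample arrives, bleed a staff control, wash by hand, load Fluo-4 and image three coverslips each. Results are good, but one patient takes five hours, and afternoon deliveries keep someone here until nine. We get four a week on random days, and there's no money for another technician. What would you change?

I would stop running samples on arrival and batch them on three fixed mornings, say Monday, Wednesday and Friday. Eight patients a week then become three sessions, each sharing one staff control and one round of preparation. Ask referrers to book collections for delivery the previous afternoon or by ten that morning, with no Friday afternoon deliveries.

First establish how long blood can wait, since storage can shift both resting calcium and stimulated responses. I would ship and hold whole blood at 4°C in citrate-phosphate-dextrose-adenine (CPDA) tubes. Cold and fuel can keep resting calcium steady for up to three days, whereas cells in room-temperature heparin or EDTA tend to become leaky to calcium. This may not hold in every lab, so split samples from about five controls and your next five or six patients, including abnormal ones, and test as fresh as possible and at 24 and 48 hours after collection, alongside your current tube. Compare room temperature too, because some stomatocytosis cells leak cations in the cold. Decide beforehand how much drift is acceptable, and check whether your reference range still holds. Controls should wait as long as patients, ideally by being drawn at the referring site and traveling with them.

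Within each session, wash all samples together, using a few microliters of blood in 1 mL of buffer containing glucose and calcium and three one-minute spins at about 1,000 g. Calcium can briefly overshoot after citrate, so let the signal settle, and stagger dye loading so that each waits equally long before imaging. Replace the coverslips with eight-well glass-bottom slides, save the stage positions if you can, and automate measurement in Fiji or CellProfiler. Also reanalyze your old results using only the first two coverslips. If no interpretation changes, drop the third.

If you have access to a flow cytometer and report mainly intensity or percentage of responding cells, that could save the most time, at a minute or two per endpoint tube. It needs its own validation and reference range, and imaging remains better for single-cell kinetics.

Should overnight storage fail, keep the booked days and require morning delivery, with a noon cutoff. I would start the storage comparison this week, since even a 24-hour window ends the late evenings.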